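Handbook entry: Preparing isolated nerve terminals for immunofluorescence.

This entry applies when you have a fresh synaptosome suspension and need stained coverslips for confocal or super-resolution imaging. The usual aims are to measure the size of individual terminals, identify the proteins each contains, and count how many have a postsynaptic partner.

1. Minimize pelleting and delays, because even unfixed synaptosomes aggregate.
2. Fix in PBS with 2–2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS, for 10 minutes. Formaldehyde clumps suspended terminals even when used briefly, chilled and quenched.
3. Add 50 mM glycine for 30 minutes at 4°C to inactivate leftover EGS permanently.
4. Leave on polylysine-coated glass for one hour. Opposite charges provide attachment without centrifugation or surface crosslinking.
5. Before trusting colocalization, stain for the largely exclusive markers VGLUT1 and VGAT, because double-positive particles suggest aggregates.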